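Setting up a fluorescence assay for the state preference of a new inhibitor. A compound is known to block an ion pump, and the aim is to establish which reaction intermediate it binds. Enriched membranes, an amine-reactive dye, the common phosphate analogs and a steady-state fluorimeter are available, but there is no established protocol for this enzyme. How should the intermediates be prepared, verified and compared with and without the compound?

I would trap each intermediate, titrate in the compound and compare apparent affinities, after establishing that the label reports conformation. Assuming a P-type pump and FITC, label 1 mg/mL membranes with 5 to 10 µM dye at pH 9 for 30 minutes in the dark, then wash. ATP should protect against specific labeling. FITC blocks ATP binding, so check function by phosphatase activity or responses to transported ions.

Use about 25 µg/mL protein in 50 mM MOPS/Tris, pH 7, with 2 mM MgCl2. Prepare E1 and E2 with the appropriate ions. Omitting the E1 ion, add 2 mM fluoride with 50 µM beryllium (highly toxic) for the E2P ground state, or with 50 µM aluminum for the transition state. About 5 mM each of magnesium and fluoride gives the product state. Allow 30 to 60 minutes, and verify trapping by loss of ATPase activity in unlabeled samples. For reference, form true E2P with 5 mM each of MgCl2 and phosphate.

Aluminum fluoride can quench FITC nonspecifically, at least at millimolar levels. Study that state by direct binding unless a fully inhibiting mixture leaves the fluorescence of free dye and denatured labeled membranes unchanged.

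Read at 495 nm excitation and 520 nm emission, keeping pH and solvent constant. Include vehicle controls and free dye with compound to expose optical interference. The tightest binding indicates the preferred state, whereas signal size does not. Try both orders of addition, since trapping can close the binding site.

A flat trace can mean silent binding. In that case, use tryptophan fluorescence or limited proteolysis, or pellet the membranes and measure the unbound compound.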